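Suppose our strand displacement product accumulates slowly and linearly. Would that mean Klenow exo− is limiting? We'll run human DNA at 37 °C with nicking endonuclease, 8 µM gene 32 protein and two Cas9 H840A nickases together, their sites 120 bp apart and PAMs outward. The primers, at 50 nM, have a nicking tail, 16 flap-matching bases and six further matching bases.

Many would blame a shortage of gene 32 protein on genomic DNA, but 8 µM already includes the fourfold increase required.

Look instead at what lies in the polymerase's path: another DNA-bound protein. Wherever copies are halted before they include the return primer's site, they pile up without becoming templates, and growth is linear however active the enzyme is.

Your first strands probably finish where the opposite Cas9 begins. That leaves six bases for the other primer to pair with, and gene 32 protein makes so short a duplex less stable still. Linear accumulation therefore wouldn't show that Klenow is limiting, and titrating it could waste your samples.

Change the primers first. In this system, the 3′ portion past the flap must exceed a predicted Tm of 50 °C in its own right, whereas the flap portion needs little attention. Enter only those six bases into a nearest-neighbor calculator, extend them along the target until they clear 50 °C, usually at 15–25 bases, and reorder both primers.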